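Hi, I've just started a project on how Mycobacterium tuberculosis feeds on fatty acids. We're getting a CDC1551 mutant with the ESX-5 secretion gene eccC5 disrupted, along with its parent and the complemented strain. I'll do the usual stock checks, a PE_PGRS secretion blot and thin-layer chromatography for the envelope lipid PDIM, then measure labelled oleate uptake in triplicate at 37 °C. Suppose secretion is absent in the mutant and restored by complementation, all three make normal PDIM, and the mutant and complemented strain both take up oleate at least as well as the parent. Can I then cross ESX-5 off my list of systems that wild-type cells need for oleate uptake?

Our counts would show that this particular mutant takes up oleate without ESX-5. To extend that to wild-type cells, we need the mutant to be the parent minus one system, with nothing else changed that lets oleate in.

Some doubts go quickly. The disruption might be leaky, but EccC5 is a core ATPase, and losing PE_PGRS secretion then regaining it is good evidence that the system is off. Cell-associated label can include oleate merely stuck to the surface, though ordinary washing and background subtraction address that. Triplicates could miss a slight defect, but hardly a real requirement.

The harder question is why we can grow this mutant at all. ESX-5 is generally essential in slow-growing mycobacteria with an intact outer membrane, apparently because its substrates help nutrients cross that barrier. A more permeable envelope can relieve the requirement. Isolating a viable eccC5 mutant may therefore have selected for a second change, or relied on an already permissive stock, that bypasses the very function we want to test. Loss of PDIM is the obvious way for that to happen, and our chromatography excludes it. It says nothing about other envelope lipids or proteins.

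Would complementation catch such a change? We put eccC5 back into the mutant, so any bypass comes along too. Restored secretion ties the secretion defect to eccC5, but with no uptake defect to rescue, it cannot do the same for oleate. Both strains matching or exceeding the parent is what we would see if ESX-5 were irrelevant, and also what we would see if they shared a leaky envelope.

Keep ESX-5 on the list. We could say only that it is dispensable for uptake in this mutant's background. A bypass is unproven, but I think the risk is substantial. To decide, we should deplete EccC5 inducibly in the PDIM-positive parent and measure oleate uptake once secretion has fallen but before growth or viability declines.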